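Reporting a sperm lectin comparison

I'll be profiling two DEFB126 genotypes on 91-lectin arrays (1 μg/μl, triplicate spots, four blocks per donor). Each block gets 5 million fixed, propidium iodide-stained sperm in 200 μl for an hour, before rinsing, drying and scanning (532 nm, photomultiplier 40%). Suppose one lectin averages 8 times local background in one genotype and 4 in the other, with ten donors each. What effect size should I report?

Report a twofold difference in mean signal-to-background ratio for that lectin (8 versus 4, or a log2 fold change of 1), with a 95% confidence interval and the higher genotype named. If your analysis subtracts background first, the equivalent is (8 − 1)/(4 − 1), or about 2.3-fold. Choose one definition beforehand and use it throughout.

The donor is your independent unit. Average the triplicate spots and then the four blocks to give one value per donor, so that n is ten per genotype. The interval has to come from the variation among those donors, as would a standardised effect such as Hedges' g, so neither can be calculated from the two means alone. Show the individual values and adjust the P values for testing 91 lectins, for example with the Benjamini–Hochberg procedure.

Five million sperm per block is a generous load, so could full spots be distorting the ratio? That would require binding to be near its ceiling. Sperm have to hold on through rinsing, however, so supplying plenty does not mean that every spot stays covered. Both genotypes get the same load, and if it filled this lectin's spots regardless of genotype, they would read alike. The group at 4 clearly has room to rise, and any flattening near 8 would make your estimate conservative. The loading gives you no reason to discount or adjust the difference you measured.

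You could write: "Sperm binding to lectin X, measured as fluorescence relative to local background, was 2.0-fold higher in genotype A than in genotype B (means 8 and 4; 95% CI for the ratio, [lower] to [upper]; ten donors per genotype; adjusted P = [value])."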